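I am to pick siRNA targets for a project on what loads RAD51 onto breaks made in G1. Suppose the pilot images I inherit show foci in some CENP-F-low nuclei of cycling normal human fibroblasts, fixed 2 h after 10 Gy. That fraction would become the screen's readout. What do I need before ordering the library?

I should repeat the pilot with mitosis blocked first. Those nuclei could be daughters of irradiated cells, which neither CENP-F nor an EdU pulse would tell me, so my hits might merely alter division.

I'll compare vehicle with 50 ng/mL nocodazole, present from an hour before irradiation through fixation, and include shams. I need to see anaphases and telophases eliminated and S/G2 foci preserved. Whatever G1 signal then remains is the most I can attribute to G1 damage. If none remains, I'll conclude that the foci were carried over and leave the library unordered.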